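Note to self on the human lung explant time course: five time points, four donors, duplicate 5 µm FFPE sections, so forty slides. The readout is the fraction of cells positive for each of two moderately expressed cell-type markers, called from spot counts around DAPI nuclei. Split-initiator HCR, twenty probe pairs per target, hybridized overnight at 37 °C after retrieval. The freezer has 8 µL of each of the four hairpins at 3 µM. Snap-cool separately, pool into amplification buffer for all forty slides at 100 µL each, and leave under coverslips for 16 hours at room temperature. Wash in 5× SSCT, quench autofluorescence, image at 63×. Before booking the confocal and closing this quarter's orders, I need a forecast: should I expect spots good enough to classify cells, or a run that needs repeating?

The hairpin supply is the first concern. Forty slides at 100 µL require 4 mL, so 8 µL of a 3 µM stock gives 6 nM of each hairpin, a tenth of the usual 60 nM. That need not mean inadequate spots, however. Polymer growth depends roughly on concentration multiplied by time, and 16 hours at 6 nM corresponds to about 96 minutes at 60 nM. Typical single-molecule HCR uses only 45–90 minutes at that concentration to keep spots small and countable. The plan therefore falls near the normal range for this readout.

That comparison would fail if the hairpins ran out. Each slide receives 0.6 pmol, or about 360 billion molecules, of each. Assuming ten million accessible transcripts per target per section, with all twenty probe pairs bound, there are still 1,800 copies of each hairpin per initiator, well above the hundreds in a typical polymer.

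Glass and tissue can also adsorb dilute DNA, but standard amplification buffer contains Tween and dextran sulfate, which limit sticking, and the latter also speeds hybridization. Coverslips restrict mixing, so a section draws mainly on the liquid above it, which narrows the surplus without clearly removing it. They also slow evaporation, and the high-salt wash preserves the polymers.

Fixation fragments RNA, while lung elastin, red cells and macrophages fluoresce. Twenty probe pairs offer some tolerance of fragmentation, and classifying cells by moderately expressed markers does not require detecting every transcript. The quencher is the less certain ingredient, because it is applied after amplification and can dim the fluorophores or, with Sudan Black formulations, add far-red background. That is a reason for a small check, but nothing stated makes failure likely.

The forecast is spots good enough to classify cells, with moderate confidence, roughly three chances in four, and with tissue quality the main unknown. Book the confocal and proceed with the existing hairpins, first taking one spare section through the exact 6 nM protocol, quench included, before orders close. It consumes only 0.2 µL of each stock, pipetted from a small dilution.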